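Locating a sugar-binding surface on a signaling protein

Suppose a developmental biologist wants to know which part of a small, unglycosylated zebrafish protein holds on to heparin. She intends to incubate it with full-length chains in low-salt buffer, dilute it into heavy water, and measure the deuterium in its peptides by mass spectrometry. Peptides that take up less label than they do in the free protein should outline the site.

Saturation is risky in such systems, since even one chain per protein can suppress uptake everywhere and ruin peptide coverage. Aggregation, contacts spreading across the surface, and heparin disturbing digestion or detection are all candidate explanations. Expect a sharper footprint and more peptides with five proteins per chain than with two.

Laboratories do not all see this behavior. Test for it by labeling free protein and 5:1, 2:1 and 1:1 protein:heparin mixtures for 30 seconds. Adopt 5:1 as the working ratio unless the equimolar mixture gives a distinct patch with good coverage.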